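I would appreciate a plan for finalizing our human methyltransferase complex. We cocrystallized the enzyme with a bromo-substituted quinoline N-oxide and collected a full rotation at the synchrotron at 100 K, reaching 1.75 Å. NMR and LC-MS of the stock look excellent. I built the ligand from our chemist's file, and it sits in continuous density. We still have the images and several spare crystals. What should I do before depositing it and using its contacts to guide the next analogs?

First establish where the oxygen is. In a quinoline N-oxide it can migrate from nitrogen to carbon, apparently during data collection, with the 2-quinolone the likeliest product. Your spectra describe only the starting material, and moving one atom about 2.6 Å can leave the density continuous. The evidence is thin and the role of radiation is inferred, so check your own crystal.

1. Delete the ligand and site waters and calculate a simulated-annealing omit map to reduce bias from your model.
2. Orient the ring from its fused outline and the bromine, ruling out a flipped pose.
3. Identify the ring atom that carries oxygen density. This is the decisive step. In your N-oxide refinement, a negative peak on oxygen together with a positive peak 1.2–1.4 Å from a neighboring carbon points to migration. A negative peak by itself points to loss.
4. If migration is plausible, make separate restraints for each isomer, with N–O near 1.30 Å and lactam C=O near 1.24 Å, and refine them identically. Compare local difference peaks, oxygen B-factors against the ring, and hydrogen-bond partners, remembering that the lactam nitrogen is a donor. R-free is too insensitive to choose. Use a mixture only if both oxygen sites have density.
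5. To investigate the cause, compare maps from early and late images, provided each subset is complete enough. Growth with dose implicates X-rays. No change is inconclusive, since conversion could have been fast or happened beforehand. Chromatography of your unexposed crystals may help, but intact mass cannot tell these isomers apart.
6. Deposit the species you observe under its own chemical definition, and report both what you added and what you modeled. Keep the N-oxide if the oxygen is on nitrogen. If the map is ambiguous, keep it and state the uncertainty.

If the oxygen has moved, tell your chemist that its contacts cannot be used to explain the original inhibitor's potency.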